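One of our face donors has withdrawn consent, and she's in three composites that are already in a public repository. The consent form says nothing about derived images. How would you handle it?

I'd take the three composites out of public access now and rebuild them without her. The form's silence doesn't give you clear permission to keep them, and remaking three images is usually easier than establishing that she can't be identified.

- Ask the repository to restrict the files, including earlier versions, while keeping the record and DOI so that citations still resolve.
- Tell your ethics committee and data protection officer before deleting anything. Under GDPR, for example, withdrawal doesn't make earlier use unlawful, but whether you must erase the images depends on your legal basis and whether they are anonymous.
- Confirm with her what the withdrawal covers, without asking her to justify it. She may be happy for the composites to stay, in which case get that in writing.
- Trace her ID through originals, landmark files, backups, papers and running studies. Include any transforms that used those composites as endpoints, which are easy to miss.
- Rebuild with the same settings, substituting a donor matched on age and whatever defined each composite. Publish them as a new version, with a note that doesn't identify her.
- Ask known users to replace their copies, then tell her what you've removed and that you can't recall every download.

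Avoid releasing the same average with only her left out, because anyone holding both versions could approximate her face from the difference. Swapping several donors at once makes that much harder.

If the exact originals matter for verifying published work, ask the committee about keeping a restricted copy. The case is reasonable for an average of twenty or more faces and weak for three or four, where she may be recognisable. Published results still stand, though you should contact the journal if a figure shows her recognisably.

Before recruiting again, add wording that covers derived images and public sharing, and states when withdrawal stops being possible.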